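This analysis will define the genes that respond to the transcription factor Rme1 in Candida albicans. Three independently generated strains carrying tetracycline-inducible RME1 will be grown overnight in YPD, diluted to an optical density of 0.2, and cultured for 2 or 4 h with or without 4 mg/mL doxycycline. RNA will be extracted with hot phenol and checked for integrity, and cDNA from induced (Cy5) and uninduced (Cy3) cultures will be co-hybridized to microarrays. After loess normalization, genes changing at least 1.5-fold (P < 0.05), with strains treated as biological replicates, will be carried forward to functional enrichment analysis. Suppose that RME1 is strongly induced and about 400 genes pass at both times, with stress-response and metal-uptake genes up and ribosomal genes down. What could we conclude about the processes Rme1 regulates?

Comparing induced with uninduced cultures isolates a transcription factor's effect only if the inducer is otherwise nearly inert. Tetracycline switches rely on doxycycline acting at concentrations that the host barely notices, and in Candida albicans the usual dose is about 20 to 50 µg/mL. The stated 4 mg/mL is roughly a hundred times that, or about 8 mM.

At this concentration, doxycycline cannot be treated as inert. It chelates iron and other metal ions, and would be in large excess over the trace metals in YPD. It can also inhibit mitochondrial translation. Metal starvation and impaired growth would be expected to raise metal-uptake and stress genes and lower ribosomal genes, which is exactly the pattern described. The drug alone could plausibly account for hundreds of changes of 1.5-fold.

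Nothing in the design separates this from Rme1 activity. All three strains receive the drug only when induced, so a drug response would reproduce across strains and at both times. Strong RME1 induction shows that the switch works, but not that Rme1 caused the other changes. The fixed dye assignment could add some gene-specific bias that loess leaves behind, although that is a much smaller concern and unlikely to produce such a coherent physiological pattern.

The 400 genes would therefore describe the combined response to high-dose doxycycline and RME1 induction, with the enriched processes most likely reflecting the drug. They would not show that Rme1 regulates stress, metal uptake or ribosome production, although real targets may be among them. The concentration should first be checked, since it may be a unit error or a stock concentration. The experiment should then use about 40 µg/mL, with dye swaps and a strain lacking inducible RME1 treated in parallel. Only changes beyond that strain's doxycycline response should go forward to enrichment analysis.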